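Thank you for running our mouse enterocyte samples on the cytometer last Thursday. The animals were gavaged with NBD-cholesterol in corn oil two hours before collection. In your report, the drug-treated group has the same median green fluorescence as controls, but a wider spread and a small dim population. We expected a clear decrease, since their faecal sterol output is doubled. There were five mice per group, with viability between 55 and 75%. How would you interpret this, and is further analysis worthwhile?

My best bet is that the probe missed the effect. NBD-cholesterol can be absorbed largely independently of NPC1L1, and in cultured intestinal cells it can also miss inhibition of SR-BI. Unchanged fluorescence therefore does not rule out reduced cholesterol absorption, and more mice would not fix that. The probe's behaviour varies between labs and systems, so check it with the controls below. Alternatively, your drug may increase biliary or transintestinal excretion, doubling faecal sterols without altering uptake.

At 55 to 75% viability, the dim population and spread could reflect damaged cells or varying cell composition, although a responding subset is possible. One short reanalysis is worthwhile:

1. Gate on live singlets, and EpCAM-positive, CD45-negative cells if stained. Check where the dim events fall on scatter and viability plots.
2. Compare the median and percentage dim per mouse, using an unlabelled control to set the threshold if available.
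3. Plot percentage dim against viability and processing order. If it tracks either, suspect the preparation. If healthy dim cells appear in most treated mice, sort them and check enterocyte markers.

For the next experiment, I would measure fractional absorption by the faecal dual-isotope method, using labelled cholesterol and sitostanol, with ezetimibe at about 10 mg/kg/day as a positive control. Reduced absorption would support your hypothesis, while normal absorption would point to excretion.

If you repeat the cytometry, include ezetimibe and probe-free mice, take the same jejunal segment, keep cells cold and aim for over 80% viability. If ezetimibe also does nothing, drop this probe.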